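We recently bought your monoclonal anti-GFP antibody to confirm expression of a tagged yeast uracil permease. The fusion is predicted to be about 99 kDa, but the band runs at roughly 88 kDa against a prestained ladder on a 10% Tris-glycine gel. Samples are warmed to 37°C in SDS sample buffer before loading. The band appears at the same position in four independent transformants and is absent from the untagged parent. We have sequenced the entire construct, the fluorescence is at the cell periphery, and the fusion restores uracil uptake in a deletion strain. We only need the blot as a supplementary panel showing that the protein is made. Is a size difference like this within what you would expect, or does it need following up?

Yes, this is within the expected range, and it needs no follow-up. Multipass membrane proteins often run 10 to 20% below their predicted size because they bind SDS differently from soluble proteins. GFP can also stay folded at 37°C, which speeds migration, and prestained ladders give only approximate sizes.

Your untagged control shows that the band is specific, while the sequencing, localisation and restored uptake all support an intact, functional fusion. Keep warming samples at 37°C, since boiling tends to aggregate permeases.

For the panel, include the untagged lane and marker positions. The legend could read, "The fusion (predicted 99 kDa) migrates at approximately 88 kDa, consistent with the anomalous mobility common among multipass membrane proteins."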